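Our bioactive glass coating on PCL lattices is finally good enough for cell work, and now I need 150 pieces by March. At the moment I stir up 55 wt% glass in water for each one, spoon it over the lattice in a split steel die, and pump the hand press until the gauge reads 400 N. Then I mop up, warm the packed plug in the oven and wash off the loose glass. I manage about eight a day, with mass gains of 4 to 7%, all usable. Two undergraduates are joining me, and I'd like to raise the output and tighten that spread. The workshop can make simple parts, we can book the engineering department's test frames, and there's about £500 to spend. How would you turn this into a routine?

I would make one batch of slurry per session, press several lattices at once on a test frame, and bake and wash them together. About 25 a day is a reasonable target.

1. Have the workshop make a six cavity split die with your present bore and clearance, a drip tray and an ejector. Give each piston its own spring, since a rigid plate loads the fullest cavity hardest. Spend what remains on glass, a thermocouple logger and wash baskets.

2. Print about 190 lattices to cover trials and rejects. Weigh each dry and track it in a numbered well plate.

3. Weigh out the 55 wt% slurry, keep it covered and stirred, and dose equal amounts from a wide tipped syringe. Bioactive glass reacts with water, so fix a working time, say 30 minutes, and mix only that much.

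4. Save a frame method, starting at 100 to 200 mm/min straight to 400 N per cavity, or 2.4 kN for six, with a travel limit. Ordinary test speeds of a few mm/min can leave little coating, probably because the slurry drains and stiffens before it gets in. Check overshoot on spares, and lower the stop trigger before reducing speed.

5. Bake at your current setting with a fixed tray load, timing from when a dummy plug reaches temperature. PCL melts near 60 °C, so a few degrees could explain much of your spread.

6. Standardise the wash volume and time, keeping it brief, then dry to constant mass and store desiccated.

Pilot two runs against your hand method, recording cavity and oven position and splitting a few to check the centres. Your slurry may need a different speed, so run one at 100 and one at 200 mm/min to check that gain has levelled off. Aim for within one percentage point of your present mean, using a 0.1 mg balance. Give one student filling and pressing and the other washing and weighing, then randomise batches across your cell experiments.

If frame bookings are scarce, get several copies of your existing die and stay with the hand press, with everyone pumping at the same brisk pace. Batching the mixing, baking and washing should provide most of the time saving anyway.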